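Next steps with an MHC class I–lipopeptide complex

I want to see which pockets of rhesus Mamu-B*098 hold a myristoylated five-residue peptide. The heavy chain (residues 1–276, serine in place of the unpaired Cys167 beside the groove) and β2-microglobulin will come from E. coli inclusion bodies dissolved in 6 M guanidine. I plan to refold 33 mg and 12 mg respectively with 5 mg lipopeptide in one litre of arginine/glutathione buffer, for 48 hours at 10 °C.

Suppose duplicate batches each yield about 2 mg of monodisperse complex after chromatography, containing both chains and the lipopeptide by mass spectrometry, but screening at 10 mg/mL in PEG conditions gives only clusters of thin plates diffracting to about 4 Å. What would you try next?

Let's start with what this refolding method was built for: soluble peptides that bind tightly enough that folded complex usually means a uniformly filled groove. Our ligand has a greasy C14 chain, so it could aggregate, or lose its place to a lipid carried over from the inclusion bodies. Mass spectrometry shows presence rather than full occupancy. Still, 5 mg is roughly a sevenfold molar excess over heavy chain, and we twice recover monodisperse complex with the ligand attached after chromatography. A largely misloaded preparation is unlikely, and 2 mg is an ordinary yield.

The method also assumes that the construct represents the natural protein, so we should consider Cys167Ser. That position lies near the A-pocket end of the groove. To mislead us, the substitution would have to move a helix or redirect the acyl chain. But we are exchanging one sulfur for oxygen, breaking no structural disulfide, and removing a thiol that could mispair or pick up glutathione. A small local adjustment is plausible, whereas a different binding mode is unlikely. We can inspect its contacts in the map without remaking the protein now.

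That leaves crystal growth. Clustered thin plates usually reflect excess nucleation and weak packing in one direction, and diffraction to 4 Å from an initial screen is a useful lead.

So we keep the construct and refold, and optimise the crystals. We crush the plates and microseed serial dilutions into a fine PEG and pH grid, using roughly 5–8 mg/mL protein and slightly less precipitant, at 4 and 20 °C. We also seed into fresh screens and try additives, including a few millimolar zinc or other divalent salts, while avoiding detergents that might extract the ligand. Then we separate single plates, compare cryoprotectants such as 20% ethylene glycol, and use a microfocus beam. We aim for about 2.5 Å or better, and assign the pockets from ligand omit maps.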